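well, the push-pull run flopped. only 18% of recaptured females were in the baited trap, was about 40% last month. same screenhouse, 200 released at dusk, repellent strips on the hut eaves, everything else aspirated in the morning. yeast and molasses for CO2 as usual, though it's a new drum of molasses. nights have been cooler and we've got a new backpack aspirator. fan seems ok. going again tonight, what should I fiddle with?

I'd start with the CO2, since cool nights slow yeast and the new molasses may ferment poorly. This afternoon, set up small bottles of new molasses and plain sugar (plus old molasses, if any remains) with the same yeast and warm water, and put balloons on top. If the new molasses lags after an hour or two, use sugar. If all are flat, replace the yeast.

For tonight, a safe mix is 250 g sugar and 17.5 g dry yeast in 2 litres of water at about 35°C. Start it an hour before release, insulate the bottle and check the tubing for leaks.

Check the raw counts too, because a better aspirator finds more stragglers and lowers the trap's share. That could explain the whole drop only if you recovered about 90 or fewer last month. If the trap caught a similar number out of the 200 released, nothing flopped.

Cold also makes the females less active, especially below about 20°C, so log the temperature and remove their sugar about six hours beforehand. Charge the fan battery fully and leave the strips and trap position alone. If catches stay low despite good bubbling, run a night without strips, using cylinder CO2 if available, to test the trap by itself.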